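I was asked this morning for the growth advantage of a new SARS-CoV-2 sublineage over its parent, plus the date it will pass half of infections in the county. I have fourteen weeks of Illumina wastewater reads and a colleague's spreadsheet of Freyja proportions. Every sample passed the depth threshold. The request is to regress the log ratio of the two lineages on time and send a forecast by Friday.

Before any regression, I need to re-estimate the proportions from individual haplotypes. The spreadsheet rests on one barcode per lineage, and real genomes have moved on from their lineage's root. A parent cluster carrying one of the child's mutations could be partly counted as child. As that cluster waxes or wanes, the error changes, distorting both my slope and my crossing date. I can't guess the direction, and good depth or tight bootstraps would tell me nothing about it.

So I'll run WEPP on each week's reads, with our primer positions, the reference and a full mutation-annotated tree spanning all fourteen weeks. It will choose and fit haplotypes, ancestors included. Only afterward will I total child and remaining parent, resolving aliases so descendants land in the right group.

If indistinguishable haplotypes straddle that boundary, I must pool the groups and say that these reads can't support the forecast. Otherwise I'll confirm the split on simulated mixtures of real genomes, check clinical trends with about a week's lag, and then regress ln(child/parent) on time.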